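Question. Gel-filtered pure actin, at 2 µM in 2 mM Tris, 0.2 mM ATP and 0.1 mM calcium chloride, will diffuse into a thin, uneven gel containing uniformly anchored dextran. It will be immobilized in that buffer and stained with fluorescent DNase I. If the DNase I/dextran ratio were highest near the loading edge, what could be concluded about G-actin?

Model answer. All bound probe is being counted as one species, which exaggerates that species if others contribute. Pelleted viral shell protein can overstate particle formation in this way, probably because protein on membrane fragments sediments too.

For DNase I, the error requires other binding sites. Growth cones supply filament pointed ends and mitochondria, with the greatest residual centrally, so their peripheral enrichment is probably understated unless checked against sister cells extracted alive.

Here, however, purified calcium-actin is in low-salt buffer, far below its critical concentration. These are the standard conditions for keeping it monomeric. With dextran accounting for thickness, the ordinary reading holds: G-actin is more concentrated near the loading edge.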